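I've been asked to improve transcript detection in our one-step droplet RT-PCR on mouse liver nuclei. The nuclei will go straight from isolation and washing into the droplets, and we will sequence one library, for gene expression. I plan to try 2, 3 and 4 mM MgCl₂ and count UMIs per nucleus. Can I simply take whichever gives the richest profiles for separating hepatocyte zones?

I would need to be careful if these nuclei were tagmented for a joint ATAC readout. In that assay, extra magnesium raises RNA yield while lowering the fraction of ATAC reads in peaks, and I would include decoy DNA and an adapter blocker.

But mine go directly from washing to encapsulation. They never meet Tn5, and there is no accessibility library to protect, so those additives have no job here. I'll run the titration as planned, compare UMIs per nucleus at matched sequencing depth, and adopt the concentration that gives the best RNA yield.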